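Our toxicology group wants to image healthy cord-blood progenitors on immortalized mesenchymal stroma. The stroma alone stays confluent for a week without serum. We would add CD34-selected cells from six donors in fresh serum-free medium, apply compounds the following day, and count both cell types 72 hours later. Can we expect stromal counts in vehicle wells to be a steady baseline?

Possibly, but your stability information describes one partner, and the assay contains two. An adherent sheet may behave quite differently once other cells are delivered onto it, and if it bunches up, a camera will undercount it.

Stroma that holds perfectly by itself can detach after receiving primary leukemia cells in fresh serum-free medium. Because the cause is unknown, I can't say whether normal progenitors do the same. If they do, your baseline will fall unpredictably and progenitor counts will scatter, creating apparent donor differences in toxicity.

For leukemia, carrying the cells in stromal-conditioned medium cuts down detachment while seeming to preserve drug responses. I would try that alongside your plan with several donors. Put screening medium on separate, rinsed stromal dishes at about 70% confluence, harvest it three days later, and spin out loose cells. Suspend half of each sample in it right away, and half in fresh medium. Add each to undisturbed wells as a third of the final volume. Look for gaps before dosing and at the end, and check that compound responses agree wherever both layers survive.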